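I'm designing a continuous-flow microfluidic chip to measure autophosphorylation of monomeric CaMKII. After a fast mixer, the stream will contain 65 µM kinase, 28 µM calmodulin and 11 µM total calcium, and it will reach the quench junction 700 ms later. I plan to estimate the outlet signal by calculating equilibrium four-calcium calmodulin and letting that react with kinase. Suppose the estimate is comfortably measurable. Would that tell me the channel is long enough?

The outlet signal accumulates as each parcel of fluid travels from mixer to quench. Calcium loads calmodulin, calmodulin binds kinase, and subunits pair and phosphorylate. Treating the stream as plug flow, I have a series of tiny well-mixed reactions, each lasting 700 ms with 11 µM calcium for 112 µM of sites.

So my chip poses the same modeling problem as a briefly incubated, calcium-limited tube. There, the calculation I was planning can predict about a hundred times more product than kinetics that follows each lobe. A comfortable estimate alone would not justify the channel length. The kinetic yield is probably lower because the quick N-lobe and slow C-lobe are seldom full at once, though differing constants or treatment of depletion could also make a large gap.

Here is what I need to do.

1. I'll list the nine combinations of zero, one or two ions per lobe, and include each both free and on kinase.
2. I'll write mass-action equations for the binding steps, using dissociation data and microscopic reversibility to constrain their rates.
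3. I'll hold total calcium in each parcel at 11 µM, counting every bound ion, since nothing replenishes it downstream.
4. I'll let paired subunits phosphorylate at about 1 per second with four ions bound, and 10 to 20 times more slowly with one lobe loaded.
5. I'll integrate to the residence time, which is channel volume divided by flow rate. For quick scans of channel length, I can load each lobe's two ions together and expect to stay within about twofold.
6. I'll run my original estimate unchanged beside this, and keep it only if the two agree at that residence time.

Neither output is a measurement, so I'll check the absolute yield with a quenched pilot reaction. If the models disagree, I'll size the prototype channel from the kinetic one.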